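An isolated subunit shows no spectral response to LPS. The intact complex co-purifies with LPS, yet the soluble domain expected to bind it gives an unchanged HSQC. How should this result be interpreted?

Treat it as no detectable binding by this construct under these conditions. It does not exclude a role in the complex, and co-purification does not tell you which subunit holds the LPS.

My first suspicion would be that the site needs more than the soluble domain. Lipid A often binds to membrane segments or subunit interfaces, and a domain that contributes a few headgroup contacts may bind very weakly alone. At 100 µM each of protein and accessible ligand, a 5 mM dissociation constant gives only about 2% occupancy.

The next possibility is that the LPS was inaccessible. It forms aggregates that bury the acyl chains, and some proteins need a partner to load it. Check which form you used, since poorly soluble rough LPS can make a real binder look inactive, even in detergent. Alternatively, a domain made in E. coli may already be occupied, which an endotoxin assay or native mass spectrometry can help establish. The co-purification could also be incidental, so compare LPS levels with those of an unrelated protein purified in the same way.

First, recheck the existing spectra for absolute intensities, corrected for dilution and scans. Binding to large aggregates can remove signal uniformly without moving any peaks, which is easily missed if the contours were rescaled. Confirm too that the dispersion is that of a folded domain.

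If intensities really are unchanged, repeat once with 50 to 100 µM protein and sonicated smooth LPS in matched buffer. Its O-antigen improves dispersal, which may help even if the domain recognises only lipid A. Titrate from about 0.1 to 0.8 mg/mL, or towards 2 mg/mL if needed, looking for small, clustered shifts. Check intensities before each addition, because smooth LPS still aggregates. Try it first without and then with a mild detergent, including a detergent-only reference and a known LPS binder as a positive control. Back this up with a pull-down comparing the domain and the intact complex.

If only the complex binds, move to longer constructs or subcomplexes, or mutate the proposed site in the intact complex. Losing LPS while assembly is preserved would be good evidence that the domain contributes but is insufficient alone.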